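Inducibly blocking the trafficking protein dynamin in fly larvae is meant to reveal the fat that the gut would normally export. Droplets accumulate within hours, but are greatly diminished a day later, possibly because uptake also fails. A late dissection can therefore make a successful block look ineffective.

A normal endpoint, in general, doesn't establish an uneventful history.

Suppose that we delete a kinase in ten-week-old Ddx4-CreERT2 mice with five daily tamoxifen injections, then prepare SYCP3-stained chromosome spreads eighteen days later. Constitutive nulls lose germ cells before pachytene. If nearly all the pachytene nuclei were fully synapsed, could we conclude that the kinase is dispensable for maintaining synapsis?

We could not, because the unobserved interval is long enough for a defect to appear and be cleared. Abnormal spermatocytes correspond to the droplets, though here the clearing would be by cell death. The spreads might contain mainly undeleted survivors, and since spreads give only proportions, they would conceal the loss.

Nondividing spermatocytes can lose a protein in days and then die, while arrested precursors supply no replacements. Collect on days 0, 2, 4, 6 and 8 after injections end. Section one testis to count pachytene cells per tubule against tamoxifen-treated controls, and spread the other, co-staining for the kinase. Judge synapsis in kinase-negative nuclei on the earliest day when they predominate and counts are still nearly normal.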